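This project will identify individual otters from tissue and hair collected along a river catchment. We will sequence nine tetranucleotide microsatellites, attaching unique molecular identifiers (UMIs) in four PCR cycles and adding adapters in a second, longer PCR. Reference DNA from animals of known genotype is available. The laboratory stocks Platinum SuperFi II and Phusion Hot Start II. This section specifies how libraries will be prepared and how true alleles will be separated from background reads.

Each read descends from a molecule tagged during barcoding. If the strands slip during copying, the product usually loses one repeat, giving n−1 stutter. Late slips tend to be outvoted within a UMI family, but an early slip can be inherited by the whole family. The barcoding enzyme can therefore matter more than the adapter enzyme, and this can show even in raw reads. Consensus lowers stutter while preserving the relative gap between enzymes.

We will choose by measurement, because specifications do not predict slippage. Both stocked enzymes proofread and carry a DNA-binding domain, yet barcoding with SuperFi II can give about twice the stutter.

1. Our starting 10 µL reaction will contain 0.1 U Phusion Hot Start II, its buffer, 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine, 40–100 nM of each primer and 1 ng DNA. The four cycles will use six-minute annealing near 59 °C.
2. Both candidates will barcode the same single-animal references, with the adapter enzyme fixed. That enzyme will be optimized afterwards.
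3. We will record the fraction of reads assigned to the microsatellites under these conditions, since some polymerases perform poorly when enzyme and primers are scarce.
4. At each locus, n−1, n+1 and other erroneous reads will each be divided by all assigned reads. We will repeat this after consensus, requiring three reads per family, and prefer low stutter with adequate yield and few other errors.
5. Families with a wrong consensus will be inspected. Those lacking the true sequence will be treated as probable barcoding errors.
6. Calling thresholds will come from these measurements and will be remeasured after any change of enzyme or lot.

The expected twofold gap rests on limited evidence and may shift with cycling conditions or repeat length, so the otter references will decide the final choice.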